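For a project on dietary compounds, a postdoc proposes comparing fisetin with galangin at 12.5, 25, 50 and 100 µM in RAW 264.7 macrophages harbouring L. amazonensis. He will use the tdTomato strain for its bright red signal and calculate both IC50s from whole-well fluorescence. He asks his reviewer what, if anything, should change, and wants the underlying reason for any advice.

He should change the readout to stained amastigote counts. Both compounds increase plate-reader background from about 30 µM in these cultures, obscuring the dose response so that fluorescence provides no IC50.

That effect is established, but its cause is not. One possibility is that the compounds' own green fluorescence leaks into the red channel. The advice holds whether or not that is right, because counting does not depend on emitted light. There is also some weak evidence that washing and blank subtraction leave the problem in place, so he should not bank on either.

He should prepare treated and untreated infected chamber slides, apply Diff-Quik after 48 hours, and inspect 200–500 macrophages per culture. Percent infected multiplied by amastigotes per infected macrophage gives the index, and 100 × (1 − treated index/control index) gives inhibition for nonlinear fitting. If inhibition stays under half, the IC50 is above 100 µM. Both compounds harm macrophages, so he also needs a matched CC50 for selectivity.

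Even his lower doses need checking against vehicle in uninfected cells before he uses their fluorescence. The comparison should go ahead on counts.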